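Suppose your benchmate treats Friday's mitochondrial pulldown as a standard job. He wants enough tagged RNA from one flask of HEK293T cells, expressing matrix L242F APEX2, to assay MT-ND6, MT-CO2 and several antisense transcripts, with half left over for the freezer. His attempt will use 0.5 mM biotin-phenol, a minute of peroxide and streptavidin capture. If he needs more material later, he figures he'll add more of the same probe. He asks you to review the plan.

The RNA in such an eluate gets there because APEX2, supplied with peroxide, turns a biotin probe into short-lived radicals that attach to nearby molecules. The beads then collect what was tagged, so careful capture cannot make up for sparse labeling.

That is the weak point of his plan. In the matrix of these cells, 0.5 mM probe limits RNA yield. His fallback does increase yield, but biotin-phenol at 5 mM also substantially increases off-target RNA. Biotin-aniline at 5 mM recovers more while largely sparing him that contamination. Why the probes differ is unsettled: aniline radicals may be quenched closer to the enzyme, or biotin-phenol may simply produce more radicals. The switch works either way.

His revised procedure begins with cells near 90% confluence, incubated for 30 minutes at 37°C with 5 mM biotin-aniline. This loading alone has little effect on viability, although the full reaction lowers it. He then adds 1 mM hydrogen peroxide for just 10 seconds, which sacrifices little yield and keeps specificity. He stops the reaction with three rounds of 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox.

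TRIzol extraction follows without delay, then a 30-minute DNase I treatment at 37°C and purification. For every 50 µg of RNA, he adds 10 µL of blocked streptavidin beads and allows 40–50 minutes for binding. The washes are 1 M NaCl buffer, 4 M urea/0.1% SDS and PBS, in that order. He releases the RNA in 95% formamide with 10 mM EDTA and 1.5 mM biotin, heating for 5 minutes at 50°C and another 5 at 90°C, and purifies it again before dividing it.

Tell him to keep his cell line and assays, and to run Friday's flask with 5 mM biotin-aniline and 10 seconds of peroxide.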